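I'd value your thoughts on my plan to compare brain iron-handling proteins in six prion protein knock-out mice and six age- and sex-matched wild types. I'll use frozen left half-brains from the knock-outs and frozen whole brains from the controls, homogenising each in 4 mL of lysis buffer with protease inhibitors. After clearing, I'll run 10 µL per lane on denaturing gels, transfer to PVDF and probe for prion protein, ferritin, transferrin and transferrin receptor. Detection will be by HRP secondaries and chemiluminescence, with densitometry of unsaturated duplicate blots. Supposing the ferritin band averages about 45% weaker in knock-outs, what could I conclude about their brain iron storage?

I'll follow a ferritin molecule through the preparation. It sits frozen, then thaws into buffer with protease inhibitors. It is a sturdy protein and both genotypes get the same treatment, so I doubt that degradation could remove nearly half of it from one group.

Its dilution does differ. In a control, it enters 4 mL along with roughly 400 mg of brain, whereas in a knock-out it enters the same volume with roughly 200 mg. Nothing during clearing or loading corrects this, so each 10 µL knock-out sample carries about half as much protein. With identical ferritin per gram of brain, and allowing for the tissue's own volume, I would expect a band roughly 48% weaker. That accounts for the whole supposed effect. Transferrin and its receptor would be diluted likewise, and a true doubling of receptor would look like no change.

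I therefore couldn't conclude that the knock-outs store less iron. A 45% weaker band most likely means that ferritin is about unchanged. I would homogenise at a fixed buffer volume per tissue weight, ideally using left halves throughout, load equal measured protein and normalise to a total-protein stain. Existing lysates can simply be assayed and rerun. Any remaining ferritin difference would then merit a direct measurement of non-haem iron.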